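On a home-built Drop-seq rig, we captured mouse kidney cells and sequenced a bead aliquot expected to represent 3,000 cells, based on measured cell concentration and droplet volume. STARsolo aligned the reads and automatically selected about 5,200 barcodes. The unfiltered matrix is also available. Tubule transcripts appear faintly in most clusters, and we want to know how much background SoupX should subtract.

Write a bead's counts as c + a, where c comes from a captured cell and a from free RNA. Its contamination is a/(c + a), which is small with a healthy cell and one without any. SoupX infers this fraction from misplaced markers, assuming that every selected barcode is a cell. Accepting cell-free beads can therefore make it subtract several times too much, whichever instrument made the droplets.

The same sum suggests the remedy. Beads lacking c have small totals, so look for a separate lower mode in the log UMI histogram. If it exists, rank barcodes by total and retain about 1.2 times the expected yield. Here that means `--soloCellFilter TopCells 3600`, the counterpart of CellRanger's `--force-cells`.

Because yield is approximate, enlarge the number if the lower mode is no longer visible. The valley then gives this library's threshold. Exclude what lies beneath, except clusters with their own markers, and give SoupX fresh clusters and the unfiltered matrix.

The factor 1.2 is a starting guess borrowed from limited 10x experience. Vary it and look for a stable estimate.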